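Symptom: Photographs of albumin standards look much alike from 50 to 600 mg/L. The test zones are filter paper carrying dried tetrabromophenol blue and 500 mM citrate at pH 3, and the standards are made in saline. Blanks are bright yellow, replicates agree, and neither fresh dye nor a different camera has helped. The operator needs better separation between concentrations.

Likely cause: The zones are too acidic and too heavily buffered. Conditions that keep a blank yellow can sacrifice half or more of the slope on paper.

Remedy: Switch to pH 4 with 100–250 mM citrate, dried separately from 5–10 mM dye. Since this optimum has limited support, run pH 3, 4 and 5 together in triplicate, reading red intensity after 15 minutes. Keep the steepest calibration that is linear over your range, even if its blank is tinted. Then adjust citrate strength, reserving heavy buffering for samples that need it, such as urine.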